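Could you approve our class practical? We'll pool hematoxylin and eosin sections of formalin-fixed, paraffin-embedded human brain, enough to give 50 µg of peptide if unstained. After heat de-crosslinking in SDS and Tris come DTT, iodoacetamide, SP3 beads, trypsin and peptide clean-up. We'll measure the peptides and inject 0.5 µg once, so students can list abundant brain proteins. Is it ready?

Most people would worry about formalin crosslinks, but your heating step addresses those.

I looked harder at running reactions in an unwashed extract, where accompanying substances can drag down the output. Crude nuclear extracts, for instance, can understate DNA repair activity, probably because other proteins hide the substrate. Your equivalent is probably eosin: reducing and alkylating before bead clean-up can waste up to 80% of the peptide, which cleaning first would preserve.

To change your answer, though, that loss would have to leave you short for the injection. Even a fifth of 50 µg is 10 µg, twenty times your need, and identifications stay similar when equal peptide amounts are loaded.

Run it as written. Reduce and alkylate in the lysate, wash and digest on the beads, then clean and measure the peptides and inject your 0.5 µg.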